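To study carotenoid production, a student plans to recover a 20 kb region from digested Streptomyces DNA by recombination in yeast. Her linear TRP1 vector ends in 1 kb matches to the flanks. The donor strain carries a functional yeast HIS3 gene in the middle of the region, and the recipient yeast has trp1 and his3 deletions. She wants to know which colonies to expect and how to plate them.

Empty vector swamps a capture when reclosure alone lets a cell grow. That is when long arms should flank a pADH1-URA3 cassette for counter-selection.

Here the target brings its own marker. A reclosed vector supplies only TRP1, whereas a captured region supplies HIS3 as well. It follows that medium lacking both tryptophan and histidine already excludes empty vector, and 5-FOA would add nothing. She should use her existing construct, select for both markers, and confirm both ends and the middle by PCR, followed by a restriction digest.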